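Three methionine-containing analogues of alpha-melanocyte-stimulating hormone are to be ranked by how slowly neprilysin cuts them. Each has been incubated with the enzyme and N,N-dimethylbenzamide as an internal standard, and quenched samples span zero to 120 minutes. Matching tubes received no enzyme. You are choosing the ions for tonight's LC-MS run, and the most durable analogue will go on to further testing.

1. Which ions belong in the run?

Include each unmodified analogue and every oxidized full-length form (+16 Da, +32 Da) found by scanning its first and last samples.

2. How do you score survival?

Calculate R = summed full-length areas/standard area, then 100 × R(t)/R(0). Oxidized molecules are uncut, and omitting them can make a resistant analogue look almost half digested, upsetting the ranking.

3. Why not let the matching tubes account for oxidation?

They lack the enzyme preparation, which may itself promote it. Record the oxidized ions in each reaction sample.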